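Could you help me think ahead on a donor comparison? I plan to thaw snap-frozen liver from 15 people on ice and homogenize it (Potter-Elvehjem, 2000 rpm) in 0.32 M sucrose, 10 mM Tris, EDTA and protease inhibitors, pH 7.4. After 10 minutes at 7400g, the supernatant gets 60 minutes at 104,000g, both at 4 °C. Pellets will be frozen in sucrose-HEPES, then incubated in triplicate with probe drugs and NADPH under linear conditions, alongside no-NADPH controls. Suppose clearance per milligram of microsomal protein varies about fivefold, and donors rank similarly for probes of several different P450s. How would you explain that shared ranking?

The shared ranking could reflect your preparations as much as your donors, so I wouldn't yet call it coordinated P450 expression.

Your pellet is a crude membrane fraction. Freezing and homogenization fragment organelles, and a 7400g spin leaves variable amounts of mitochondrial and other material to sediment with the endoplasmic reticulum (ER). A pellet with half as much ER per milligram shows half the clearance for every P450. Degradation before freezing also lowers activities together, and triplicate incubations reveal neither effect.

Shared regulation, inflammation and medication can contribute real differences. To separate these, prepare independent pieces of each liver, measure an ER marker such as calnexin, and see whether the ranking survives normalization.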